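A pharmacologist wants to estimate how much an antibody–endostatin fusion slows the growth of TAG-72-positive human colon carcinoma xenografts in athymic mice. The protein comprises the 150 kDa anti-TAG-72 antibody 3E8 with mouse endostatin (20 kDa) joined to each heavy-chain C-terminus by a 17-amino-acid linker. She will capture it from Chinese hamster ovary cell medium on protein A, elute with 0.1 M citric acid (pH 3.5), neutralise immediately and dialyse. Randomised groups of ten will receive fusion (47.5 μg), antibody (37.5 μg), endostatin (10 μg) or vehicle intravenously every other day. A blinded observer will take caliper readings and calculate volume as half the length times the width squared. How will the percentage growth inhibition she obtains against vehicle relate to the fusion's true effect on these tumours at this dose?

Growth inhibition compares tumour growth in treated mice with growth in otherwise equivalent controls. Randomisation makes the groups comparable, and blinding keeps expectation out of the readings. The caliper formula only approximates volume, but a proportional error shared by both groups cancels in their ratio.

The fusion uses its antibody arms to bind TAG-72 and carry endostatin to the tumour. The vessels there come from the host, so mouse endostatin is appropriate. Protein A captures the molecule through its Fc region, and brief exposure to pH 3.5 followed by neutralisation is routine. At about 190 kDa, 47.5 μg of fusion is 0.25 nmol and carries 0.5 nmol of endostatin, matching the 37.5 μg antibody and 10 μg endostatin doses.

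Could the bulky antibody obstruct the endostatin or disturb its folding? A 17-residue linker gives the domains room, although it cannot guarantee full activity. For any loss to bias this estimate, however, she would have to be using the fusion to measure what fully active endostatin can do. Her question is what this fusion does. Any hindrance built into the molecule is part of its true effect, and would lower the true and measured inhibition together.

**The percentage she obtains is therefore a fair estimate of the fusion's true effect on these tumours at this dose and schedule**, with no reason to expect a material overestimate or underestimate. For example, if vehicle tumours gain an average of 1,000 mm³ while treated tumours gain 400 mm³, inhibition is 100 × (1 − 400/1,000), or 60%. With ten mice per group there will be ordinary sampling error, so she should give a confidence interval. The other two groups will show whether the fusion outperforms an equimolar amount of either component alone.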